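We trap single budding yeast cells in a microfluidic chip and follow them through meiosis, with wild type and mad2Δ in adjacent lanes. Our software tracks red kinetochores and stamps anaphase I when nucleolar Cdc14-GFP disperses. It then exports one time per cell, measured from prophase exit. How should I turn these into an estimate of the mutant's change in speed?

A quick difference between lane averages would exaggerate the mutant's speed. Cells lacking Mad2 or Mad1, unlike those lacking Mad3, often disperse Cdc14 before metaphase I kinetochore splitting, so your software can stamp anaphase before metaphase begins.

Reload the chip with Rec8-GFP replacing Cdc14-GFP, and have the program detect the onset of rapid, sustained bulk Rec8 loss. Export the time from kinetochore reclustering to splitting separately from the time between splitting and Rec8 loss. Compare each across lanes, because mad2Δ stretches the earlier interval while compressing the later one.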